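Dear student,

A worm biologist naturally assumes that dimmer MitoSOX dye means less superoxide. Yet the sulfide donor GYY4137, sharing a plate with the dye, appears to quench it through unknown chemistry, so worms can look dark whatever their mitochondria are doing.

Similarly, a spectroscopist applies an electric field to turn liquid crystal molecules and follows them by scattered light. The field also distorts the microscope's focus, exaggerating differences between depths. Both interventions reach into the measurement itself.

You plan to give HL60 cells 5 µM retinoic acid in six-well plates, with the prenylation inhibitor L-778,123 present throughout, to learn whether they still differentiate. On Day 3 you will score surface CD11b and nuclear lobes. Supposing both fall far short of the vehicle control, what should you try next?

Your signals also need steps that the treatment could disable, making a continuing process invisible. Here those steps are cellular, so a cell-free control won't help. Continuous L-778,123 suppresses surface CD11b, probably through impaired trafficking, and prevents lobulation while differentiation proceeds. Your two readouts would agree on a false block.

Next, measure ITGAM, ITGB2 and JAML mRNAs on Day 3. Conclude that differentiation proceeds if they rise well above untreated and inhibitor-only levels, following the retinoic acid control. Confirm in duplicate cultures washed free of both agents at 24 hours. Expect surface markers and respiratory burst to develop there, although the nuclei will stay round.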